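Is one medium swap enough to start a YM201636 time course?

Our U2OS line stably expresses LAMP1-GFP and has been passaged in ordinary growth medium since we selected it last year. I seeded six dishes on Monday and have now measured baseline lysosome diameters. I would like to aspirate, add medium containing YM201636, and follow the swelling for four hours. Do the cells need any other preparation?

Best answer: Go ahead and swap the old medium directly for warm drug medium. Your cells need no special preparation.

Extra handling matters when cells have recently received plasmid or siRNA with a transfection reagent. YM201636 has been seen to precipitate with those reagents, lowering the dissolved dose, so such dishes get at least three washes with complete medium beforehand. Your line was selected last year and has grown in ordinary medium ever since. There is no recent reagent exposure, and therefore no residue to wash away.

Make one batch of drug medium for all treated dishes and a control batch with the same DMSO concentration. Change each dish once, without letting it dry, and count time from that addition. Keep temperature, CO2, and imaging settings consistent, then compare the change in lysosome diameter between drug and vehicle dishes at each time point. If you have not yet chosen a concentration for this line, run a short dose series, since conditions used in HeLa cells may not carry over to U2OS.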